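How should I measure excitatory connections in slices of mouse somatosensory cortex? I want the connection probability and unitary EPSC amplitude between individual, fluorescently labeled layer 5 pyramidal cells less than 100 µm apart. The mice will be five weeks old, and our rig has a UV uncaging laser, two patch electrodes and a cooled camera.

**Best answer:** Whenever you stimulate a mixed circuit, ask what else you will activate. A fast suppressor recruited alongside your targets can keep them from responding. UV glutamate uncaging underestimates excitation, probably for this reason: it also fires parvalbumin interneurons, whose early spikes stop excitatory neighbors from firing.

That requires a stimulus shared by many cells. You want connections between individual cells that you can patch together, and current through a pipette drives just one, whose spike you can see.

Use ordinary paired recordings, with inhibition left alone. Evoke single spikes in one cell, average a few dozen sweeps in its partner, and then swap directions. Report the fraction of tested connections that respond and their mean amplitudes.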